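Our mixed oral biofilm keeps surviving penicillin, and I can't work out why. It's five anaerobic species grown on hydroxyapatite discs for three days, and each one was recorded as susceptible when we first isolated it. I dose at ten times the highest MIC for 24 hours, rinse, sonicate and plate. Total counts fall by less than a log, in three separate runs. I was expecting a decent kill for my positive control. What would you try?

I'd switch your positive control to 0.2% chlorhexidine for 30 to 60 minutes, neutralised with lecithin and Tween 80 before plating. Your result is typical of biofilm tolerance: penicillin needs growing cells, and planktonic MICs don't predict killing at three days. If you need near-total kill, use 1% hypochlorite, quenched with thiosulfate.

The other candidate is a beta-lactamase producer, especially Prevotella or Fusobacterium, protecting its neighbours. Run nitrocefin on the biofilm and current stocks, and repeat the MICs. Use agar dilution if the originals came from gradient strips, which can read penicillin MICs too low in fastidious anaerobes.

To separate these, treat intact and dispersed biofilm in fresh medium with penicillin, with and without clavulanate. Killing restored by clavulanate indicates beta-lactamase, while killing only after dispersal indicates tolerance.

If the control must be an antibiotic, try amoxicillin plus metronidazole on 24-hour biofilms, renewed daily for 48 to 72 hours.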